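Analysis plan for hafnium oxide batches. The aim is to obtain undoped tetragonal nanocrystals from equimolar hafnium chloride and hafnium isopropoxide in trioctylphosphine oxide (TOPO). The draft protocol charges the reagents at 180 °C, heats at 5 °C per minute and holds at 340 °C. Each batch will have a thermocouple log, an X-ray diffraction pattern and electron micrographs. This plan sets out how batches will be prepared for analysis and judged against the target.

The telling detail is the charge at 180 °C, which leaves the precursors climbing from 200 to 340 °C for nearly half an hour. Nucleation probably starts there, and such a schedule yields monoclinic rods despite reaching a suitable final temperature.

We will therefore amend the protocol. Degassed TOPO (10 g) will reach 340 °C under argon first. A glovebox-prepared dry mixture containing 2 mmol of each precursor will then enter in one portion, with strong stirring, argon counterflow, shielding and hood venting. Batches requiring slightly smaller tetragonal particles will use 390 °C. A provisional two-hour hold will precede cooling to about 80 °C and acetone washing.

The main process variable will be the solvent temperature at addition. Phase will be assigned by diffraction, with the tetragonal versus cubic ambiguity stated. Low-dose micrographs will supply dimensions for a few hundred particles per batch. An aspect ratio near 1.3 is expected, and 2 or more will trigger review of the log. Sizes slightly above the predicted 3.6 nm stability limit will not count as failures.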